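A blank enzyme test on concentrated diatom medium seems to say that the algae secrete no sulfated mannan. This sugar polymer can nevertheless be present, and become detectable after purification by anion exchange. Other polymers concentrated with it possibly block the test enzymes.

Clean standards can be equally misleading. When alcohol markers are purified from newborn stool, ammonia in methanol recovers the pure compounds well from the cartridge, but also washes off interfering material from real specimens. A more selective solvent is needed. In each case, a method that succeeds with the isolated substance is spoiled by its natural surroundings.

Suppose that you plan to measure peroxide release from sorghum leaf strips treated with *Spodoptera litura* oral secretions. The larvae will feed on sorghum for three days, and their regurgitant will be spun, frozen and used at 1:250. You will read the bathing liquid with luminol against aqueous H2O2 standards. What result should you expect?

This assay is also calibrated on a pure substance and applied to a mixture. Peroxide takes the place of the mannan or marker, and regurgitant that of the medium or stool. Be prepared for a low or flat response that wrongly suggests that sorghum ignores the insect.

That outcome is unconfirmed for this pairing. However, crude *Mythimna loreyi* secretions suppress luminol even at 1:500 and can wholly obscure the burst in rice strips. Unlike stool, the secretion must stay biologically active after cleanup. Dilution costs activity and heat is unlikely to remove the inhibitor, so adapt the rice procedure.

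1. Reserve some crude secretion, and dialyze the rest, unheated, against cold water at a 3.5 kDa cut-off. Keep the retained fraction.
2. Without tissue, read water and both preparations at working strength, with and without 2 µM H2O2, after five minutes.
3. Divide each preparation's gain by the gain in water. A ratio well below one shows suppression. If it persists after dialysis, dialyze further.
4. Apply the retained fraction at 1:100, and measure before treatment and at one, three and five hours beside water-treated strips.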